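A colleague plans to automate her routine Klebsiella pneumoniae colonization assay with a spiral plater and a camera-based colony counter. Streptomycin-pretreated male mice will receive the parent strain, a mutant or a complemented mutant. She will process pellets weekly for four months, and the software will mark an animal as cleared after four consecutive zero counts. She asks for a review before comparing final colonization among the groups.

Every sample reaching the instrument is a pellet, yet "cleared" describes the gut. Automated counting leaves that gap open. In these mice, derivatives of one K. pneumoniae strain can linger two to three months beyond fecal detection, and a complemented mutant can resemble its parent internally despite blank pellets.

She should retain the zero-count animals through month four. At necropsy, she should dilute proximal intestine, ileum, cecum and colon contents separately and spiral-plate them on the same selective agar. Have her compare colonization using each segment's load, detection limit and positive fraction, and rename the software flag "end of detectable shedding."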